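## Conditioned medium can cost you perfusion

When you give self-assembled vessels on a chip tumour-like features with tumour-conditioned medium (TCM), it is tempting to mix it 1:1 with endothelial medium, or pick the fraction that maximises a marker in plates. But at one-half or more, networks take on extreme shapes and cannot be reliably perfused. At two-thirds, cultures also often pull away from the chamber walls. This rests on qualitative observations rather than measured failure rates.

Use one-third TCM rather than one-half or more. Networks stay perfusable, with vessels about 50% wider than unconditioned ones. In plates, endothelial integrin αvβ3 signal nearly triples at one-third and rises further with dose, so maximising it selects a dose that perfuses poorly. Higher fractions remain reasonable for plate assays that need no perfusion.

This holds for human umbilical vein endothelial cells and lung fibroblasts grown for about seven days in gravity-fed chips, in fibrin made from 7.5 mg/mL fibrinogen. The TCM is DMEM with 10% serum, conditioned for five days by HCT116 cells (about one million seeded in 20 mL). Add it from 48 hours, keeping the remaining EGM-2 supplements at their usual final concentrations. The limit for other cells or recipes isn't established.

The likely reason is that tumour-secreted factors keep vessels sprouting and widening, although serum, spent DMEM or dilution of the endothelial medium could also be responsible.

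## Start by withdrawing VEGF and FGF

Start with complete EGM-2 for 24 hours, then omit VEGF and FGF. The one-third dose works on this schedule. By day seven, unconditioned controls should be smooth, continuous and perfusable.

In these chips, continued supplementation without TCM gives vessels that, judged by eye, look rounded and unrealistic and partly resemble conditioned ones. However, it gives perfusable unconditioned networks in other systems and remains reasonable there. Whether withdrawal improves perfusion isn't established, so pilot both schedules.

## Choose the dose by day-seven perfusion

Run a few chips each with zero, one-third and one-half TCM, plus a control with one-half cell-free DMEM and serum. Compare dextran perfusion and vessel diameter on day seven.

If unconditioned controls perfuse poorly, try continued VEGF and FGF first. If they perfuse but one-third fails, try a lower fraction. If they perfuse but the cell-free control fails, try conditioning in endothelial medium instead. Choose the dose that changes vessel shape while still perfusing reliably, even if a higher dose gives more marker.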